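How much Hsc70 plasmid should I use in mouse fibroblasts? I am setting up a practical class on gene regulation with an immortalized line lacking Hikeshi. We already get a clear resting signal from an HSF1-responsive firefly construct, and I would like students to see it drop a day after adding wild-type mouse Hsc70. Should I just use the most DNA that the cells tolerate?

Luminescence is roughly proportional to the rate of luciferase synthesis multiplied by the lifetime of the active enzyme. Hsc70 can affect both, since it restrains HSF1 in the nucleus and helps fold firefly luciferase in the cytoplasm. Your line lacks its nuclear import carrier, so more DNA mainly adds cytoplasmic chaperone. Your students could watch the signal climb.

Change the construct before optimizing the dose. Fuse a classical nuclear localization signal to Hsc70 so that importin-α/β delivers it, and confirm its position by microscopy. Run a dilution series alongside unmodified and export-tagged Hsc70, keeping total DNA constant. Include Hikeshi re-expression as another route to repression.

For every dose, prepare sister wells expressing the same firefly enzyme from a constitutive promoter, and divide by their reading. Renilla may respond differently to chaperones. Choose a class dose that also lowers Dnajb1 and Hsph1 mRNA.

Do a pilot first. Evidence for the increase is limited to one human knockout cell type, and enzyme stabilization is only a plausible cause, so your fibroblasts may differ.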